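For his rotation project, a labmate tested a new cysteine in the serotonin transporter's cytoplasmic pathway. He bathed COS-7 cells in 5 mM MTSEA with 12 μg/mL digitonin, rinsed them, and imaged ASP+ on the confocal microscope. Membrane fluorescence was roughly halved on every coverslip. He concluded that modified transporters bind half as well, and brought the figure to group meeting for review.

His conclusion assumes that every transporter reacted. Completely blocking half of them would give the same average, and insufficient permeabilization can cause that even with 5 mM MTSEA. He should collect MTSEA curves across increasing digitonin doses, continuing above 25 μg/mL, with a matched digitonin-only control for each. He should then work at the lowest dose that maximizes inhibition yet preserves specific membrane binding in the control. If inhibition deepens with digitonin, access was limiting. A true partial effect requires a plateau with both detergent and reagent.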